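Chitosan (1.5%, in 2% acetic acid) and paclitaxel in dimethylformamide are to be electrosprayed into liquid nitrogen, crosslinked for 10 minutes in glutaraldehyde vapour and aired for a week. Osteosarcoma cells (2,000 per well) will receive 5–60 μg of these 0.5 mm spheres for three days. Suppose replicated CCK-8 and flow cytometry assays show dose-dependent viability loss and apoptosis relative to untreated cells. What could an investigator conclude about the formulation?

Let's list what treated wells receive that untreated wells don't: paclitaxel, chitosan and any processing residues. None of these cancels against the control, and all rise with sphere mass, so a dose response alone cannot separate them. We need their likely sizes.

Assuming about 100 μl per well, we have 50–600 μg of spheres per ml. The loading isn't given, but even 1% paclitaxel would supply roughly 0.6–7 μM if fully released. Dividing cells typically respond at nanomolar to tens of nanomolar concentrations, so releasing a few percent over three days would be enough.

Could the carrier compete with that? Dissolved or nanoscale cationic chitosan can damage membranes, but here we have large, crosslinked spheres that are poorly soluble and only weakly charged at culture pH. They might disturb cells directly beneath them, but are unlikely to cause widespread apoptosis.

Next we take the residues. Even one acetate per chitosan amine gives only roughly 3–4 mM at the top dose, which the medium can buffer. Dimethylformamide remaining at a generous tenth of the sphere mass would be about 0.006%, well below its usual toxic range. Glutaraldehyde is the most credible alternative, because it can harm cells at roughly tens of micromolar. Reaching that would require around 1% of the sphere mass to leach out as active aldehyde at the top dose, and far more at the bottom. After only ten minutes in vapour and a week of airing, with chitosan and medium amines binding what remains, that seems unlikely.

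We can therefore conclude that the formulation reduces viability and induces apoptosis in these osteosarcoma cells in a dose-dependent way, most probably by releasing active paclitaxel. Identically processed drug-free spheres would confirm that attribution, and we would expect them to do little. The results would not establish sustained release, tumour selectivity or superiority over free paclitaxel.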